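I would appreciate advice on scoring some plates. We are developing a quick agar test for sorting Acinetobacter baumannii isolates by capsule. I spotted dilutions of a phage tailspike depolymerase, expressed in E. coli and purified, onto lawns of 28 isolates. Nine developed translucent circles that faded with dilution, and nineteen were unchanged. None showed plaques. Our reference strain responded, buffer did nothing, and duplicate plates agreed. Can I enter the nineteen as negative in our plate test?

Translucent circles like these arise when an enzyme digests the capsule around cells in the lawn, and they fade once there is too little enzyme to make a visible difference.

Similar plates would need more work if you had spotted infectious phage and were asking about host range. An A. baumannii strain with no plaques may still amplify a phage in broth, which you would detect by passaging a low dose and titring on a plaquing host. Your drops, however, contained a purified protein. It has no genome and cannot multiply, so plaques are not expected and there is no hidden replication to find. Passaging would merely dilute it.

Go ahead with ordinary scoring. Your reference and buffer controls worked and the duplicates agree, so enter nine positives and nineteen negatives at the highest concentration tested. For each positive, note the lowest concentration that gave a visible circle. Record the medium, temperature and incubation time too, and keep them fixed in future runs, because growth conditions affect capsule production.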